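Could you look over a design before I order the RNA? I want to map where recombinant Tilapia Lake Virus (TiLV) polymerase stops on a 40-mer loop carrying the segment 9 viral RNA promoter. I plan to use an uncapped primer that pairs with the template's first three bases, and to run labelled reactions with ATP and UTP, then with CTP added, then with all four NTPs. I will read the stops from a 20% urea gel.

Drop the primer's final A, so that it ends in two matching Cs. With this enzyme, the three-match version extends weakly in ATP and UTP and gives no detectable product in mixes containing CTP, so expect nothing to map in two of your lanes. CTP probably outcompetes it, though that is unconfirmed. The evidence is repeated, unquantified bands from one primer pair, which you can check in adjacent lanes. Allow for some read-through and for two unidentified long products in the full mix, and map your stops with the two-match primer, which works in all three mixes.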